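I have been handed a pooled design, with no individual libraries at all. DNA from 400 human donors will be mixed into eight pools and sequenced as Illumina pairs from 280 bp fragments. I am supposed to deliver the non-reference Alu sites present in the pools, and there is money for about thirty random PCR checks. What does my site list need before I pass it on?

Pooling leaves the reads in the same troublesome neighborhoods. Human Alu candidates near 7SL RNA annotations are often false, going by PCR of gene-interrupting calls without a matched comparison, and thirty random checks could easily miss them. Pairs beside reference Alus mimic insertions too, on the evidence of inspected alignments. Long split reads would be exempt from the Alu pad, but I have only pairs. I will mask 280 bp around reference Alus, then pull 7SL from RepeatMasker's separate srpRNA class and delete every candidate within 200 bp of it.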